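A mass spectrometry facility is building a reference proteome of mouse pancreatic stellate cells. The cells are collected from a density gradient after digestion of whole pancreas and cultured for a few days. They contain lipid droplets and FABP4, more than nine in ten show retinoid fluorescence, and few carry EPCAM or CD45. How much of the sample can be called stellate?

Digestion also releases the organ's mesothelial covering, which can share the gradient band and pass all those checks. Therefore:

Apparent purity = stellate fraction + passing mesothelial fraction + other passing cells.

Mesothelium can make up roughly a third, although evidence is thin, so measure it. Co-stain for GPM6A (mesothelium) and SCA1 (fibroblasts), dividing each count by all nucleated cells. Confirm by qPCR for mesothelial Msln and Upk1b against fibroblast Dpt. If mesothelium is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells, and measure again before extracting protein.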